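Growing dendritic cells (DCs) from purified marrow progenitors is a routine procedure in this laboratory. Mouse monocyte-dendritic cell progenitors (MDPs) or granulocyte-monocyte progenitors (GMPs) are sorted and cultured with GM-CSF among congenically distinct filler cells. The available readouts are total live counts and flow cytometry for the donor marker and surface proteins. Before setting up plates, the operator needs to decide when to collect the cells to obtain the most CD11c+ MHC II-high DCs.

1. Let the progenitor determine the calendar. Allow about seven days for MDPs and three weeks for GMPs, whose DC output crests after day 14. Although GMPs are committed, they seem to need several intermediate steps, and the customary day 6–9 collection comes one to two weeks early.
2. Combine 500–1,000 progenitors with 50,000 filler cells per well of a 48-well plate. Heavier seeding does not shorten the wait.
3. Change half the GM-CSF medium every three to four days. Keep GMP wells that show few DCs at one week, because this is expected.
4. Sample replicates on days 7, 14, 17 and 21, since the schedule derives from one group's conditioned medium. Select the highest value of live count × donor fraction × DC fraction among donor cells. Without counts, use days 16–21 for GMPs.
5. Gently pipette off loose cells, leaving macrophages attached, and sort live donor CD11c+ MHC II-high cells.
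6. Confirm that late GMP-derived DCs are largely CD32b+, after checking that your Fc block does not mask staining. Retain the congenic marker, because older MDP-derived DCs also express CD32b.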